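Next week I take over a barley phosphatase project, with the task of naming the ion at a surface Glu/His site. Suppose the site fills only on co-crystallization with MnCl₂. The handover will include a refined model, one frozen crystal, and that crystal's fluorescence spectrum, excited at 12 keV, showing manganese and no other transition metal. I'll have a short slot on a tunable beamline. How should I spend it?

The main thing is to collect at the manganese edge and see whether the anomalous peak lands on my site. A site that needs manganese salt may hold unadded zinc, and I'd bracket zinc's edge if fluorescence showed any. But 12 keV is high enough to excite zinc, and this very crystal shows none, so the ordinary confirmation is enough. I'll locate the manganese edge, collect just above it at about 6.60 keV, and calculate the anomalous difference map. If the peak is on the site, I'll model manganese and refine.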